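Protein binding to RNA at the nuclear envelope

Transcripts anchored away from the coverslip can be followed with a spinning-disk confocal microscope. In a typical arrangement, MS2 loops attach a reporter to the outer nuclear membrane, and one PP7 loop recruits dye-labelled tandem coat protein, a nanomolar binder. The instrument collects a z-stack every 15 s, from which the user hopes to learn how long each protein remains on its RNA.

Replace the stacks with a single plane, imaged about every 0.3 s under sparse labelling. Whatever its affinity suggests, the coat protein generally departs within seconds and another takes its place, so linking slow stacks invents long residences. Time each visit separately, bridging as little as possible. Loss of signal from an RNA still in focus usually means unbinding. Verify that here by showing that dwell resists increased laser power but falls with a weakened loop. To establish tethering, label densely and require just one 8 s visit during 5 min of imaging at 2 s intervals.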